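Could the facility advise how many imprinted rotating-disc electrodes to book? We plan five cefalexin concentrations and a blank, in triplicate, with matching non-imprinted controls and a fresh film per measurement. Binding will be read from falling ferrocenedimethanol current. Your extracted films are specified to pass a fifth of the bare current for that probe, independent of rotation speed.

Carryover is the usual concern, but fresh films remove it.

Replicates also help only if the signal can move, and a fast probe can have enough reserve to conceal a substantial blockage. That happens with very thin extracted films, which barely impede ferrocenedimethanol, so rebinding goes unseen unless one uses a hindered probe such as ferricyanide.

It requires, however, that the film no longer control the current. Yours is far below bare and doesn't rise when rotation delivers more probe, so the film is the bottleneck, and closing paths through it will lower the signal.

Keep your probe and book 36 films: six solutions, three replicates and two film types. Read each before and after incubation, and compare the fractional drops.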